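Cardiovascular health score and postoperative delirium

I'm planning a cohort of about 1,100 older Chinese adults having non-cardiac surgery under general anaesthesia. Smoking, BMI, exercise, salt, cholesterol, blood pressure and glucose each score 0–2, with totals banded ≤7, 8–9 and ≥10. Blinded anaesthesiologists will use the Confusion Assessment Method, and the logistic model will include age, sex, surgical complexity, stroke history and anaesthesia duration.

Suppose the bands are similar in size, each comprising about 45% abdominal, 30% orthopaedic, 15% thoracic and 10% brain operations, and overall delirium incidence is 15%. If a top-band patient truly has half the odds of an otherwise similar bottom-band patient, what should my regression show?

Let's start with the brain operations, which can cause delirium in their own right. To confound our comparison, they would have to be unevenly spread across the bands, and we have 10% in each. Pooling patients with different baseline risks can still pull an odds ratio towards one, but even a tripling of odds in this small group would move 0.50 only to roughly 0.51 or 0.52. Adjusting for surgical complexity may absorb some of that.

Next we should ask whether the Confusion Assessment Method suits these patients. It was developed in older medical patients and relies on an interviewable person whose inattention can be distinguished from other deficits. Aphasia or drowsiness after craniotomy can undermine that. However, if it falsely labelled one in ten brain patients, we would add only about one percentage point of cases to each band, moving the odds ratio to roughly 0.53. Erasing the association would take far more widespread error.

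Now we can put in the numbers. With about 367 patients per band and an intermediate middle band, we expect delirium in roughly 20%, 15% and 11% from bottom to top. That gives about 72 versus 40 cases in the extreme bands, and a standard error near 0.21 for the log odds ratio.

So we should see an adjusted top-versus-bottom odds ratio near 0.5, with a 95% interval of roughly 0.33–0.76 and about 85–90% power. The 165 or so events comfortably support the model, and the brain surgery patients can stay in.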